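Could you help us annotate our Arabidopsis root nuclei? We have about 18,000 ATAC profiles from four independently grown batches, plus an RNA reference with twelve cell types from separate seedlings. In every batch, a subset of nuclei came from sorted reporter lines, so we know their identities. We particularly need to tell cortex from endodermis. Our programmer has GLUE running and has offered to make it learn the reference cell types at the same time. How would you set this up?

I would keep the cell types out of GLUE's training. Teaching it the reference labels may pull cortex and endodermis apart among RNA cells while placing fewer ATAC nuclei correctly. With GLUE, expect that addition to reduce accuracy even for shared types.

Build the peak–gene graph from your Arabidopsis genome annotation, integrate the count matrices, and only then fit a nearest-neighbor classifier on the embedded RNA cells, starting at k = 30. Use it to name the nuclei.

My expectation comes from human and mouse tissues, so it is less certain in plants. Your sorted nuclei let you check it. Have your programmer add λ × RNA cross-entropy to the existing loss and run several weights alongside λ = 0, reusing the seeds and neighbor settings. Average recall across the sorted types that also occur in the reference. Pick the weight on two batches, then compare it with zero on the other two. Unless it wins there by more than repeat runs vary, use the unmodified model.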